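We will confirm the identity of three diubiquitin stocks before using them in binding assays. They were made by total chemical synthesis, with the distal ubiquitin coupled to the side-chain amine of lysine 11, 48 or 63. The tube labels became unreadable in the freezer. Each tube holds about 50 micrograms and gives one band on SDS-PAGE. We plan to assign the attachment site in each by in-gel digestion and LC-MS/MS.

The synthesis joined each pair through a lysine amine, so all three linkages are isopeptide bonds. These amides withstand boiling, DTT and overnight digestion at pH 8.

Handling would need more thought for ubiquitin on cysteine, serine or threonine. Such conjugates can remain identifiable when abundant, but thiols cleave thioesters, and heat or prolonged mild alkali can remove esters. Those linkages are absent here, so charged E2 standards, unheated denaturation and acidic digestion would add nothing. We will follow the ordinary protocol.

1. We will heat 2 micrograms from each tube in reducing sample buffer and run the samples with empty lanes between them.
2. We will excise the bands and digest overnight with trypsin in 50 mM ammonium bicarbonate. Ubiquitin has no cysteine, so alkylation is unnecessary.
3. We will extract with 50% acetonitrile and 5% formic acid, and inject blanks between samples.
4. We will search for a variable 114.0429 Da addition on lysine, allowing for the missed cleavage at the modified residue.

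Each tube will be relabelled once an accurate precursor and its fragments identify the branched peptide.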